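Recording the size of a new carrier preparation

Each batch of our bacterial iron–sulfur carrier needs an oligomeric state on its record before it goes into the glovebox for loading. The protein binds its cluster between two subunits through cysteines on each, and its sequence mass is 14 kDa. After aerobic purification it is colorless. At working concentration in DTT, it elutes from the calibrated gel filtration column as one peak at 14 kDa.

Strong chelation and ligand mutants are needed when a cluster-free protein runs as a dimer, because a stray metal might be joining its cysteines. This protein runs as one chain, so nothing is bridging subunits and the ordinary reading holds.

1. Record the batch as monomeric before loading, since its apparent and sequence masses agree.

2. File the trace with its concentration and buffer, because association can depend on both.

3. Proceed to anaerobic loading as usual, keeping this trace as the reference for recognizing any dimer that forms.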